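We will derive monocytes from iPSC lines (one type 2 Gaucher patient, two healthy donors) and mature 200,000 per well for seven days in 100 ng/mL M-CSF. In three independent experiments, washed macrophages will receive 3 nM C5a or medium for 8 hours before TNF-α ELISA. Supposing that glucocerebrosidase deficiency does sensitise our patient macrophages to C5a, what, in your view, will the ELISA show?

The obvious expectation is that C5a will raise TNF-α substantially more in the patient macrophages than in either healthy line. C5a alone is usually a weak TNF-α stimulus for healthy macrophages, so those wells should stay near their medium controls.

That contrast could disappear if the stimulus were too weak to engage the cells, or so strong that every line reached maximal output. However, 3 nM is around the low-nanomolar range where C5aR1 responds well, and without a co-stimulus such as LPS, healthy cells should be far below their secretory ceiling. Eight hours is ample for TNF-α to be made and accumulate, and washing removes cytokine left from maturation. Any higher resting secretion by the patient line will be visible in its own medium wells.

Given the sensitisation you suppose, the straightforward prediction holds. Across the three experiments, expect low TNF-α in medium, perhaps somewhat higher in the patient cells, little or no increase with C5a in the two healthy lines, and a clearly larger C5a-induced rise in the Gaucher macrophages.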